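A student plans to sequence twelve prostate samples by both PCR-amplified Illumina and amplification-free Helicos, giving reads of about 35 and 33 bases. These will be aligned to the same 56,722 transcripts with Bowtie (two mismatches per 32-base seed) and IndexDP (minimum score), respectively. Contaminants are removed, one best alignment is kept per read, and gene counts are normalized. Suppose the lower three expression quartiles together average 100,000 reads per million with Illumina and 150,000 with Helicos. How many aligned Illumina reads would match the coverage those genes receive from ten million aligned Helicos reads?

The straightforward calculation gives 15 million aligned Illumina reads. Ten million aligned Helicos reads, at 150,000 per million, put 1.5 million reads on the genes in the lower three quartiles. Illumina gives those genes 100,000 reads per million, so it needs 1.5 times the depth to reach the same total. The similar read lengths make read counts a fair measure of coverage. Matching sequenced bases instead would lower the figure only slightly, to about 14 million.

Could the use of two aligners undo this? Bowtie and IndexDP tolerate errors differently and may place some ambiguous reads on different transcripts, so part of the gap could come from software. To explain all of it, however, they would have to shift a net 5% of aligned reads between the top quartile and the rest. Both use the same reference and keep one alignment per read, and choosing a different isoform of the same gene leaves the gene count unchanged. More decisively, the stated proportions are measured after alignment, so any software effect is already included. Its size would matter for attributing the gap specifically to PCR, but it does not alter the depth needed with these two workflows.

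The calculation therefore holds. **About 15 million aligned Illumina reads** would give those genes, taken together, the coverage they receive from ten million aligned Helicos reads.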